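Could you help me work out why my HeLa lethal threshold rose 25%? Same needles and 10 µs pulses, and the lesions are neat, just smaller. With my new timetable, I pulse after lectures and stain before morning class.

My best bet is the longer wait before staining, assuming you used to stain within a few hours. Overnight, dead cells can detach while surviving HeLa cells spread, migrate and divide into the gap. If you used to stain within minutes, you may also have counted leaky cells at the rim that would have recovered. Both leave a neat but smaller lesion by morning, whose edge sits at a higher field in your model. The field near a needle falls roughly as 1/r, so a radius shrinking from 0.5 to 0.4 mm would give your 25%.

Lesions don't always shrink overnight, so pulse replicate plates in one session, staining at your old interval, at 2 to 4 hours and the next morning. If only the old interval or both early plates give your old threshold, you have the answer. Mark the underside of the overnight plate and photograph the same edge in phase contrast a couple of hours after pulsing and again in the morning. An edge that has advanced over cleared plastic indicates regrowth into the lesion.

If all plates read high, look at what else moved with the timetable. Cooler cells can be harder to kill, so buffer fresh from the fridge or plates left on the bench could contribute. Pulsing later may also mean a denser monolayer, with smaller cells that need a higher field. Match your old temperature and time since seeding. If those already match, check the voltage at the needles with a scope, since a shortfall inflates the calculated threshold.

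If the lesion is filling in, move to a day when you can stain at 2 to 4 hours, since even a consistent overnight wait would overestimate the threshold. Hold the interval fixed, rerun your reference condition, and keep the overnight data separate. If you need to extend the old series, use the old interval, since a single correction factor may not hold across pulse settings.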